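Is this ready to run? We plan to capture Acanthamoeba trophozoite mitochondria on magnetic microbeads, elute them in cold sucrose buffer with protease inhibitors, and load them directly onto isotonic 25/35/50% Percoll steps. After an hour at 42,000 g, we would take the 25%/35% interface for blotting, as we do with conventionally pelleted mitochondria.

You are carrying a collection position over to a differently prepared sample, so consider what has changed on the particles' surfaces. Anything attached to a particle contributes to its density, and gaining or losing attachments can move a band.

These mitochondria do move if they are first digested with proteinase K. They sink to 35%/50%, probably because cutting surface proteins releases light membranes from other organelles, and anyone collecting above misses the main band. But yours go straight onto the gradient undigested, with inhibitors present. Their only new attachment is the beads, and untreated Acanthamoeba mitochondria reach the same interface with or without those.

Run it as written. Withdraw about 2 mL at 25%/35%, dilute with 12 mL of isotonic buffer, and pellet at 15,000 g for 10 minutes.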